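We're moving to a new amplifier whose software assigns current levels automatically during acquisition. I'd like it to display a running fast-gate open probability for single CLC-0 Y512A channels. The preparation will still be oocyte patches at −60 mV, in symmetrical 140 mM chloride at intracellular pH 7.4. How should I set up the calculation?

Change to C212S if possible. On any amplifier, Y512A frequently closes both pores, and some closures are short enough to be scored as fast gating, which can drag your readout down. Slow gating probably explains these, though each pore may have an additional closed state.

Check that fast closures last around 10 ms. Then, for either mutant, program a 50 ms ceiling, which is workable but admits briefer slow closures. Discard longer zero-current events entirely, and display half the mean number of open pores over the time retained.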